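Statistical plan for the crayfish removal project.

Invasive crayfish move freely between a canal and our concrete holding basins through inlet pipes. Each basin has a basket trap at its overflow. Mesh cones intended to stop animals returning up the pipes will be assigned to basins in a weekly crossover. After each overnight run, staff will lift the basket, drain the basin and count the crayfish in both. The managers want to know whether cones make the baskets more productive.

Absolute numbers will decide this question. Cones might discourage crayfish from coming in, leaving fewer on the basin floor and inflating the basket's percentage even if its yield drops.

1. For every run, record basket catch B, floor count F and B+F.
2. Fit a count regression to each, with terms for cone, basin and date. Express the cone effects as ratios with confidence limits.
3. Explain any shift in B/(B+F) using the unadjusted means: the pooled odds ratio equals the B ratio divided by the F ratio. Halving F therefore doubles the odds with B unchanged.
4. Claim higher productivity only if B increases. Propose that escaping animals were rerouted only if B+F is also maintained or increased.
5. Where F declines and B does not increase, attribute the higher percentage to emptier basins. List obstructed entry as an unmeasured possibility, and state what gain the confidence limits still allow.

This reasoning rests on limited insect work, on which laboratories disagree. Staff should test its relevance to crayfish by watching inlets with and without cones.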